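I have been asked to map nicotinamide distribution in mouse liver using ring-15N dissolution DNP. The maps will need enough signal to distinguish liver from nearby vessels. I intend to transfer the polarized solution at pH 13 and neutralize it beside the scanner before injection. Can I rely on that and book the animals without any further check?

Yes, base preserves nicotinamide's ring polarization in at least one setup where neutral transfer erases it, even with D2O or a transfer magnet. But I still need a check, because labs get different results and neutralizing typically costs about 80%, sometimes nearly everything.

I will tune the HCl dose on unpolarized solution, since pH 13 is not injectable. Then I will compare matched neutral and basic transfers in phantoms, neutralizing the basic one at the scanner and confirming its pH. I will book animals once the stronger route leaves enough signal for mapping, choosing neutral if they tie.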